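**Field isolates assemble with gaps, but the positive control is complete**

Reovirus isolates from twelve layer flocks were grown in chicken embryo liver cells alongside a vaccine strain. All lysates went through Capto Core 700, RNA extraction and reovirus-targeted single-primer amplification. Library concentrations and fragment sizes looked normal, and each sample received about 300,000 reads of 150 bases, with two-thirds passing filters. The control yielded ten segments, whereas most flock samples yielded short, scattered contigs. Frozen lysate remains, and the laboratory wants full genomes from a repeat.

**Likely cause.** Most of the reads are probably chicken. Resin and single-primer amplification typically leave field isolates only 1–5% viral. The resin traps molecules under about 700 kDa, so larger host nucleic acids probably escape it, and the amplification cannot make up the difference. A culture-adapted control can succeed regardless, perhaps through higher titer.

**Confirmation.** Map the existing reads to chicken, including its rRNA, and to reovirus. At 2% viral, this run would have supplied only about 25× mean depth, too little for unevenly covered segments.

**Remedy.** Make host rRNA depletion a standard part of the preparation. It usually brings the viral share above half.

1. Clarify the stored lysate, treat it twice with resin, and extract RNA from the material that does not bind.
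2. Before any reverse transcription, anneal DNA probes covering chicken 18S, 28S and mitochondrial RNAs.
3. Digest the hybrids with RNase H, clear the probes with DNase I, and purify with beads.
4. Synthesize cDNA, amplify as before, and make fresh libraries.
5. Allot each isolate 200 × 23,500 / (usable read length × pass fraction × viral fraction) raw reads. Here that means 470,000 at a cautious 10% viral, or 94,000 at the 50% reasonable for plaque-purified stocks. Staying at 2% would take about 2.4 million. Divide run output by the requirement, and hold some capacity back for pooling error.
6. Filter out host reads and assemble de novo. Require ten segments adding up to about 23.5 kb, each at around 30× or more. Even a very high mean depth can hide missing segments.

**If trouble persists.** Extra Benzonase treatment is unlikely to help much. Divergent, well-covered duplicates of segments point to a mixture, so consider plaque purification or more reads. These yields are based on few isolates and vary considerably, so map a small pilot before repeating the whole batch.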